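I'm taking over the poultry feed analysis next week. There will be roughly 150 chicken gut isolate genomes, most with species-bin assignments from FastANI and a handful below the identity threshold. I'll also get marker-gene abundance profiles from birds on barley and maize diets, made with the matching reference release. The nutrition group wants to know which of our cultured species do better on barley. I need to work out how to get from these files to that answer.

The matching names tempt me to join immediately, but they come from different rules. With human gut isolates, a profiler can steadily report one bin as another. I only know of slim evidence from one MetaPhlAn4 database, so I can't assume it happens in chickens. If it does, I could credit the wrong isolate with liking barley.

I can check cheaply without knowing the cause. I'll use ART to make tenfold reads from, say, four random genomes in each bin, though those numbers aren't validated. The below-threshold genomes all go in too. Each gets its own profiler run with the birds' version, database and settings.

If the name comes back unchanged, it stays. If a bin's samples all return one other name, I'll apply that throughout, accepting that I might miss an odd member. Conflicting answers mean trying the whole bin and inspecting for contamination. Below-threshold genomes get the profiler's name or drop out. An assigned isolate that is invisible in its own reads gets "unknown", since zero would mislead.

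I can't promise this improves the diet comparison, but it tells me which rows to read. I'll join on the profiler's names.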